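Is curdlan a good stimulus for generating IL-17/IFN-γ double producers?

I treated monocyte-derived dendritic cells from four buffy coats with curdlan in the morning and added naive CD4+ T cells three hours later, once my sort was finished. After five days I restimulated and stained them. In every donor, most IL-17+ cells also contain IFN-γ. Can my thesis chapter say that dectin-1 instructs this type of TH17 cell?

Not yet, because your three-hour wait may have set the phenotype. Dendritic cells need many hours after dectin-1 stimulation to activate TGF-β, which restrains IFN-γ co-production. Your T cells probably started responding without it, in all four donors alike.

Split each donor's dendritic cells between 3 h and 48 h of priming, and give extra 3 h co-cultures active TGF-β1 at 20 ng/ml. Divide double producers by all IL-17+ cells. If both longer priming and the supplement turn that majority into a minority, attribute your original result to early T cell addition.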